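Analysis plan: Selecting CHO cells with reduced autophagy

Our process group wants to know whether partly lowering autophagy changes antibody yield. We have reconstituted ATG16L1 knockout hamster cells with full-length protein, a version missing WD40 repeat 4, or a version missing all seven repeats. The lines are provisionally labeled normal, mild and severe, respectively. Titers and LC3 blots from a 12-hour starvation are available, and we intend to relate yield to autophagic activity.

Such blots arise as ATG16L1 drives LC3 lipidation and lysosomes consume the product, so slow and fast lines can reach similar late values. Deletion length is also a poor guide. Losing one repeat breaks the propeller and can abolish lipidation and FIP200 binding, although the FIP200 site survives. Our "mild" line may therefore be the most impaired, while "severe" may have delayed induction and low resting turnover.

We will replace the labels with measurements before analyzing titer.

1. We will match expression and benchmark against parental and knockout cells.
2. At 0, 1, 3, 6 and 12 hours of starvation, we will calculate normalized LC3-II with bafilomycin minus that without.
3. We will label with azidohomoalanine for 18 hours, chase for two, and compare untreated lines 12 hours later, taking higher retention as weaker turnover.
4. We will examine defective lines for FIP200, WIPI2 and ATG5 co-immunoprecipitation before and after starvation.

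The expected order comes from limited human-cell evidence, and laboratories disagree about whole-domain loss. These measurements will check whether it applies to CHO cells.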